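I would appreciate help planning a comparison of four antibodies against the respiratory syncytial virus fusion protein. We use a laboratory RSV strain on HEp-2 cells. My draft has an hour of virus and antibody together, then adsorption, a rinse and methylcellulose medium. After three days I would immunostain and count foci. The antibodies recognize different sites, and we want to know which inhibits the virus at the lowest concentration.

An RSV focus forms when one cell becomes infected and the infection reaches its neighbors, through new particles or cell fusion. Your count therefore depends on events throughout the three days, while your draft supplies free antibody only at the start.

In influenza focus assays on MDCK-SIAT1 cells, there is a stalk antibody whose EC50 rises about 3- to 17-fold against some viruses when it is washed off and omitted from the overlay. That does not establish a shift for RSV, but it makes timing worth testing before you trust a ranking.

1. Prepare eight threefold dilutions of each antibody around its expected EC50, with enough volume for the overlays.
2. Assign triplicate wells to two schedules, your draft and continuous exposure. Include untreated controls for both.
3. Preincubate for an hour with a virus dose that gives well-separated foci, then adsorb and rinse every well in the same way.
4. Add plain methylcellulose medium to the draft series. For the continuous series, mix in antibody at the concentration each well received before.
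5. Fix and stain all plates together. Choose a minimum focus size beforehand and apply it throughout, since smaller foci may drop below the counting threshold.
6. Normalize counts to each schedule's controls, fit the curves, and divide each washout EC50 by its continuous counterpart.

Ratios near one mean that the rinse costs little for these antibodies. Large ratios mean that your draft misses activity after adsorption, and unequal ratios can change the order. Keep preincubation in both series, because the evidence for skipping it comes from particular influenza pairings.

An EC50 obtained with antibody present throughout cannot tell you how much inhibition came from neutralizing the inoculum. Since you want overall potency, choose your lead from the continuous series and state that schedule beside its value.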